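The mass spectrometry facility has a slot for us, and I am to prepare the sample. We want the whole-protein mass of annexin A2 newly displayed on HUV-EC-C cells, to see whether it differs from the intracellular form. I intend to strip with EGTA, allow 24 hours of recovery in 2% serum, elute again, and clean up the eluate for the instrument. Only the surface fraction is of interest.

Changing the detector does nothing about what happens in the dish. Two protease activities clip surface annexin A2 on these cells, both giving products near 33 kDa, and I could mistake those for the form the cells first display. If one of the enzymes is plasmin, α2-antiplasmin is a natural choice, but on its own it leaves cleaved protein. So does chymostatin. I need both during recovery, at 30 µM chymostatin and 0.66 µM α2-antiplasmin, to keep nearly everything on the surface at 36 kDa.

I will strip and elute with 10 mM EGTA in Hank's solution without calcium or magnesium, for 20 minutes at 4°C each time. Before using instrument time, I will blot an aliquot with a C-terminal antibody against lysate made just after elution. That blot could miss a cut very near the N-terminus, so I will examine the spectrum for small losses too.

The pair sends more annexin A2 into the medium and increases one fragment there, but I am measuring neither medium nor yield. I will add both inhibitors and submit the eluate once its band matches the lysate.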